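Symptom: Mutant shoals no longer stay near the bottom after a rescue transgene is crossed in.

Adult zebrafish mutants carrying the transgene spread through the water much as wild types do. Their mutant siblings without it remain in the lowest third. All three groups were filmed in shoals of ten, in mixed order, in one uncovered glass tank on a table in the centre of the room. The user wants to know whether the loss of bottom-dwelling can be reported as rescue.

Likely cause: The transgene is working.

Bottom-dwelling can disappear misleadingly when fish are recorded in a sheltered chamber, which may remove the exposure that provokes it. Here, however, the tank stood open to the room, and mutants lacking the transgene still showed the behaviour in that same tank. Shelter cannot explain the difference between the siblings.

Action: Proceed with the ordinary rescue analysis.

1. Calculate each shoal's mean occupancy of the upper, middle and lower thirds.
2. Using shoals as replicates, estimate the difference in bottom occupancy between mutants with and without the transgene, with a confidence interval.
3. Compare transgenic mutants with wild types. Call the rescue complete only if that interval excludes a meaningful remaining difference, because a non-significant test alone does not show equivalence.
4. Describe the tank position, lighting and water depth in the methods.

Report that the transgene rescues bottom-dwelling in an exposed tank. That claim needs no further recording arrangement.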